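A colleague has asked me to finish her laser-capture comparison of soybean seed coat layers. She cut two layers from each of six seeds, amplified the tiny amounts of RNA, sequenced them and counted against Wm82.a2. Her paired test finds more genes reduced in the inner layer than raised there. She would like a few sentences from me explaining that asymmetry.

Before explaining it, I need to recount. Dozens of Wm82.a2 models are actually ribosomal DNA, and if her inner-layer preparations carried less rRNA, those could all score as reduced. Pairing won't cancel a consistent difference between layers, and ordinary cutoffs won't catch it. I'll match transcripts to nuclear and organellar rRNAs at about 90% identity over 100 bases, total each direction with and without the matches, then renormalize and retest without them. I don't know how large the effect is in microdissected material, so I'll see how much asymmetry survives.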